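Can a drug slow an enzyme that it never touches? Streptomycin, given to leaves to stop photosystem repair, also delays removal of a protective pigment. The enzyme responsible seems to be affected indirectly, possibly by responding to the stalled repair. So a treated leaf differs from its control in two processes, although you meant to change one. Keep that in mind for a routine job in fish.

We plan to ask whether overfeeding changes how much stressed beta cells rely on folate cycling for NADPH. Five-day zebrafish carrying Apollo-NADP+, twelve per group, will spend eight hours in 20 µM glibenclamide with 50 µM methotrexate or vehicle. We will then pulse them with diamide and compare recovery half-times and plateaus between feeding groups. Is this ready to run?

Notice that we are crediting a whole difference to one target. When a blocker also disturbs a connected process, that difference contains both effects, and they can cancel.

Folate cycling is our photosystem repair, and NADP+ synthesis is our pigment removal. Stress appears to enlarge the NADP+ pool, and prolonged methotrexate may prevent this by inhibiting NAD kinase. With no extra NADP+ left oxidised, folate cycling would look dispensable, and we could miss an effect of feeding altogether.

The mechanism is unproven, but eight-hour co-treatment does erase the response, so the plan needs changing. The leaves can't tell us the remedy, which here lies in timing. Keep eight hours of glibenclamide, and add methotrexate only for the last hour. Expect a plateau below baseline with no detectable change in half-time, and compare that deficit, relative to vehicle, between your feeding groups.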